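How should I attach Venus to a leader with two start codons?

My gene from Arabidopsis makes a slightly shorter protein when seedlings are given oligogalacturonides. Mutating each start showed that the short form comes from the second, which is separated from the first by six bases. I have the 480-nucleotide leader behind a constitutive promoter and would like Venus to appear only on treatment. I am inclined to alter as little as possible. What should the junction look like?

You will probably need to alter more than you would like. The minimal edit is a frameshift that turns the first start into a decoy. However, some ribosomes pass that start even in resting cells, and they translate Venus whatever frame the decoy is in.

The important move is to strengthen the decoy's Kozak context and lengthen the gap in the same construct. Do not count on either alone. A strong first start need not cost you induction, because elicited ribosomes can still bypass it.

1. Use all 480 nucleotides, as a shortened leader may lose the response.
2. Replace the bases just before the first start with a strong plant context, rich in adenine and with a purine at −3.
3. Put 15 extra nucleotides between the starts, such as five histidine codons. Begin Venus at the second start, without the gene's downstream coding region.
4. Add one further base. Your gap is now 22, and it must never be divisible by three.
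5. Make sure you have created no additional start, and no stop in the decoy frame before Venus, which could allow reinitiation.

Run mock and elicitor treatments on this construct and on versions with just the frameshift, the frameshift plus context, and the frameshift plus spacer. In-frame equivalents serve as positive controls. Measure background by immunoblot or luciferase too, and verify that protein goes up while mRNA does not. If the result is leaky or sluggish, try spacers of 12, 18 or 21 and adjust context strength.

Be cautious about background after agroinfiltration, where the bacteria or a different host may raise resting expression. Stable lines are the better test.

This advice derives from one leader, and spacer length, composition and frame have not been teased apart. It may fail if your switch relies on upstream open reading frames or a downstream hairpin, so retain those if you have evidence that they matter.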